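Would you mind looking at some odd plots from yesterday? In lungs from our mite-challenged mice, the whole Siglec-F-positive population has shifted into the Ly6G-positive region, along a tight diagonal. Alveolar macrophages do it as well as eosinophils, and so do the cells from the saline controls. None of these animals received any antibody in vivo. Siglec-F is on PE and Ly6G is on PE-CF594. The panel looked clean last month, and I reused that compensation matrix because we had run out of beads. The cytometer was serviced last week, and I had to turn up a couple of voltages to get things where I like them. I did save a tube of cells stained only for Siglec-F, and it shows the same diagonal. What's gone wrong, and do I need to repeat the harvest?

This is undercompensated PE spilling into PE-CF594, and you shouldn't need another harvest. The service and voltage changes invalidated the old matrix, and your Siglec-F-only tube confirms it by showing the diagonal without any Ly6G antibody.

Use that tube, if acquired at yesterday's settings, to recalculate the spillover. Match the PE-CF594 medians of positive and negative cells with similar autofluorescence, avoiding alveolar macrophages. Other channels may also be off, so run a full set of single stains at yesterday's voltages, using spare cells or borrowed beads and the same PE-CF594 vial, then apply the new matrix to your files.

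Eosinophils and neutrophils should separate again. Only off-scale signals can't be recovered, in which case rerun leftover stained cells at lower voltages before considering more mice.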